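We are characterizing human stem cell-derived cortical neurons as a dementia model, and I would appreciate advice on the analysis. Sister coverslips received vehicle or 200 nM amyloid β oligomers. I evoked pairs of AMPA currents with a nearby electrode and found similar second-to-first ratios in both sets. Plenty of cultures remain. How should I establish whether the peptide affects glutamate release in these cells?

Ordinarily you would take equal ratios to mean equal release, but under amyloid β that can miss a real change. Release can increase at lower doses and decrease at higher ones, and your cells' range is unknown. Oligomers might also desensitize resting AMPA receptors, nudging the ratio upward and hiding an increase.

Spend your cultures mainly on imaging. Express a vesicular pHluorin or load FM1-43, stimulate identically, and compare treated with vehicle coverslips. Prefer this receptor-independent answer if it conflicts with the currents.

As backup, equilibrate both groups in 100 µM cyclothiazide for at least 10 minutes, matching solvent and timing. Record pairs at intervals including 25 and 50 ms before and 30 minutes after oligomers or vehicle, leaving the drug in. Compare changes in mean second current divided by mean first. A reduced ratio with an enlarged first current suggests more release.

The masking idea lacks replication, labs dispute whether desensitization normally depresses the ratio, and cyclothiazide can alter release itself. Measure its effect against time-matched coverslips without it.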